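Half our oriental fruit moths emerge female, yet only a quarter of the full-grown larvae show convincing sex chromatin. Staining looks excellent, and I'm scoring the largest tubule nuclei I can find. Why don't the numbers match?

My best bet is that you're missing females by choosing the largest nuclei of full-grown larvae. In oriental fruit moth, the W body doesn't keep pace with the growing nucleus. It's clear in third instars but relatively small by the fifth, so even a well-stained female may lack a convincing dot. Use third instars, or sex late larvae by their gonads.

To check, sex about 20 larvae independently by their gonads (males have paired testes around the fifth abdominal segment), then score medium and large nuclei blind, counting a consistent body even if small.

- If females reliably show a body in medium nuclei, you can switch to those, though they may be no clearer.
- If some females lack it at every size, treat negatives at this stage as undetermined. Try silk glands, or simply sex by gonads.
- If chromatin and gonads agree, recheck your original slides for small bodies. If the count holds, your sample probably was mostly male. Males and females can develop at different rates, so sample a whole cohort across several days.

Check your numbers too: five females out of 20 can occasionally be chance, whereas 25 out of 100 is a real discrepancy.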